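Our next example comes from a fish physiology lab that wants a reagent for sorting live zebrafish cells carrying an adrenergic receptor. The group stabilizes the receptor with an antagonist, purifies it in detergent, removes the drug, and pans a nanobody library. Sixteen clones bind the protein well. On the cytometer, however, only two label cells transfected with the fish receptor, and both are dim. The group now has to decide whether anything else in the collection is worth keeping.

Restain all sixteen with vehicle, the exact purification antagonist, an agonist, and at least two structurally different antagonists before throwing any away.

Why should that help? A nanobody that reaches into the pocket can grip drug and receptor together, so an empty receptor on a cell may offer too little to hold. Perhaps some drug survived the washing, or perhaps detergent changed the empty receptor's shape. We don't know which, and the evidence is too narrow to predict the yield for a fish receptor.

Give the cells 10 µM ligand for 30 minutes at 4°C, then add an equal volume of nanobody to reach 250 nM for an hour. Keep 5 µM ligand in every solution through acquisition. Check that occupancy, L/(L + Kd), is near 99%, using your ligand concentration and its Kd at the fish receptor. Gate on a separate surface tag, and look for fivefold signal over identically treated receptor-negative cells.

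Clones that never stain remain unassigned until you test permeabilized cells. And if you sort with a rescued clone, remember that its drug belongs in the sorting buffer too.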